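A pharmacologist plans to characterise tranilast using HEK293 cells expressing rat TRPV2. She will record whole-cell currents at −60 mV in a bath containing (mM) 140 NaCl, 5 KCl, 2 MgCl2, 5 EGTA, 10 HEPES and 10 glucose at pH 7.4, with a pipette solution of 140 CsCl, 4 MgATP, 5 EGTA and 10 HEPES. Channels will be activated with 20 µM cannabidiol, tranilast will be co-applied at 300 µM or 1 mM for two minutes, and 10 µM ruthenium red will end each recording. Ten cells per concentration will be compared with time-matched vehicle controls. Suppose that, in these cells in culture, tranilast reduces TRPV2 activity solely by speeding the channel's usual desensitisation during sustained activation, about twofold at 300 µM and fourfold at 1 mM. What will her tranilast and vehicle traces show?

Tranilast is assumed to act only by accelerating desensitisation, so its effect depends on whether desensitisation occurs under the recording conditions. In culture medium, which contains millimolar calcium, open TRPV2 channels admit Ca2+. This drives their usual desensitisation, in large part through calcium-dependent depletion of membrane PIP2.

Her bath contains no added calcium and 5 mM EGTA, so there is essentially no calcium to enter. The 5 mM EGTA in the pipette also buffers any released from internal stores, and the magnesium in the bath will not substitute. The process that tranilast accelerates is therefore largely switched off, and multiplying a near-zero rate by two or four will produce little change over two minutes. Any rundown unrelated to desensitisation will be shared by the vehicle cells, and recording ten cells per concentration cannot recover an effect that the solutions have removed.

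To reveal the effect, she should replace the bath EGTA with about 2 mM CaCl2, reduce the pipette buffering or use perforated patches, and confirm that vehicle currents desensitise. Decay time constants should then fall to roughly half and a quarter of the control value.

As planned, the vehicle, 300 µM and 1 mM traces will look essentially alike. Each will show a cannabidiol-evoked inward current that is largely sustained through the two minutes and is then blocked by ruthenium red. Tranilast will wrongly appear inactive.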